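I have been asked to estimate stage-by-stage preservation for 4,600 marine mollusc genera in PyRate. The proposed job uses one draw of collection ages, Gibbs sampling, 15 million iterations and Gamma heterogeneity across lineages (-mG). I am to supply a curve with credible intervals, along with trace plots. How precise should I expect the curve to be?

With so many fossils it may look very precise. But everything I would supply describes one chain, and scatter within a single analysis cannot register the effect of doing that analysis another way. I am reminded of molars, which can be larger than a developmental model predicts when measured by length, yet smaller by area, since width enters too. Careful replication of either measure gives no hint of the reversal.

My unvaried choices are the age draw, the starting state and the sampler. The band could therefore be too narrow, and I might present accidents of one run as features of the fossil record. That doesn't tell me whether the rates would be high or low.

The known trouble with large marine datasets is the pairing of Gibbs with -mG. Replicates can each look stable while giving very different preservation rates, probably because mixing is poor. How often is not established. Without -mG, Gibbs and standard Metropolis-Hastings give nearly the same answers.

I will omit -mG and note that lineage differences are unmodelled. I will make ten age draws, discard 10% of each chain, require effective sample sizes above 200, and compare the curves stage by stage before combining them.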